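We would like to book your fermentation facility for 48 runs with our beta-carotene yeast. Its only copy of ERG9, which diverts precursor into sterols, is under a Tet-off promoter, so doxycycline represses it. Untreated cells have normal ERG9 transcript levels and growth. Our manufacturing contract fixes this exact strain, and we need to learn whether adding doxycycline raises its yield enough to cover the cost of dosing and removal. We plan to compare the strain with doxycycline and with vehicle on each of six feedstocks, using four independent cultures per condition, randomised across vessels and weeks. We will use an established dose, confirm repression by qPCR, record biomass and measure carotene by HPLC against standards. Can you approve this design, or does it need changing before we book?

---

This comparison relies on doxycycline acting as a clean switch, so I should consider where that might fail and whether it would change their decision.

Replacing a promoter can alter expression before any drug is added, which would distort the baseline. Here untreated cells have normal ERG9 transcripts and growth, and the untreated strain is the real manufacturing alternative anyway. I can drop that.

Doxycycline might also affect mitochondria or metabolism independently of ERG9. That tempts me to ask for a strain without the regulated promoter, which would be needed to claim that precursor diversion causes the gain. But they are asking whether dosing this contractually fixed strain pays. Any side effect, helpful or harmful, belongs in that answer, and no result from another strain would change what they manufacture.

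Could the established dose fail in some feedstocks? Tetracyclines bind divalent metals and their stability depends on pH, so it might. They are already confirming repression by qPCR, though, and each feedstock has its own vehicle control, so such a failure would be visible and interpretable.

Restricting sterol synthesis could raise carotene per cell while reducing the number of cells, giving an apparent gain with no extra product. Recording biomass alongside calibrated HPLC lets them distinguish those outcomes. HPLC also avoids mistaking feedstock colour or doxycycline itself for carotene.

Finally, there is replication. Two treatments on six feedstocks with four cultures each makes 48 runs. The cultures are independent, and randomisation protects against vessel and week effects. Four per condition might leave a marginal gain unresolved on a particular feedstock, but nothing suggests unusual variability, and the whole set will give a reasonable estimate of the error to place beside their break-even cost.

None of these objections survives as a reason to alter the work. I am confident that the design measures what they need to decide, so I will approve it as written and book the 48 runs.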